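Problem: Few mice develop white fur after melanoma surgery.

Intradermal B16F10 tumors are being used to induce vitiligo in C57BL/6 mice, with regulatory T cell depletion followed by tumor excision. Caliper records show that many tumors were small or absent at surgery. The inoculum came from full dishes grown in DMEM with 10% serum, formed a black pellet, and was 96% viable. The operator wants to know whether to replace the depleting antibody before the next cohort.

Blaming the antibody would overlook the poor tumors, and 96% viability does not clear the cells that produced them. A black pellet points to overgrown, dendritic B16F10, which remains alive but gives weaker tumors and less vitiligo. A suitable pellet is gray to white.

Correct the culture first, because it matters most here.

1. Discard the darkened cells and start a new vial in DMEM with 10% serum.
2. Make the first split at 50–60% confluence, and use the cells after three to five passages.
3. Never let a passage reach 80%, or about 6 × 10^6 cells in a 10 cm dish. A seed of 1.5 × 10^6 can get there in a day, so track growth and expand into more dishes.
4. Look at the pellet after every centrifugation, and start over if it is black. Watch also for darkening medium and branching cells.

Then secure the implantation.

5. Accept only suspensions that are at least 95% viable. Keep them on ice and finish within an hour.
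6. Choose mice seven to nine weeks old. Omit any whose shaved skin is gray or black, because skin that is growing hair is thicker and prone to leakage.
7. Deliver 2 × 10^5 viable cells intradermally. A bleb that stays put when the skin is pulled is too deep.
8. Measure on day 4, expecting mostly 2–4 mm tumors, with over 90% of mice above 2 mm. If you fall short, revisit color, density, counts, viability and depth.
9. Under a rule fixed in advance, remove mice with tumors below 2 mm before allocating treatment. These seldom pass 5 mm by day 12. Plan numbers around a day 12 range of roughly 5–15 mm.

The color criterion rests on limited evidence, and pigmentation varies with medium and subline. If yours differ, use a sparse culture as a reference and relate shade to tumor size before rejecting batches.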